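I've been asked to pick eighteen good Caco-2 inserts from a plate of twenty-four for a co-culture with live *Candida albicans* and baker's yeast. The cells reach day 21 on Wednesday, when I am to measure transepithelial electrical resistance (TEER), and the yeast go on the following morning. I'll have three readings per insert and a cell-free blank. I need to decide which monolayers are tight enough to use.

Could a high reading fool me? It could once live yeast are on the cells, because they raise TEER for about six hours, even while high-dose *C. albicans* opens junctions. My readings come the day before inoculation, though, so TEER is the right tool for this job. I'll let the plate reach a steady temperature, average each insert's three readings, subtract the blank and multiply by membrane area. Then I'll discard anything below our normal cutoff and hand over the eighteen passing inserts that match most closely.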